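To test human natural killer cells against tumours, immunologists multiply them with feeder cells and stimulating cytokines, then inject them into mice. Cells stimulated until harvest can cause rapid weight loss in irradiated mice that make human IL-15, probably because washing leaves the cells activated. Two to four final days without cytokines can prevent this.

The wider point is that a condition chosen simply for growing cells can go on shaping their behaviour after it ends.

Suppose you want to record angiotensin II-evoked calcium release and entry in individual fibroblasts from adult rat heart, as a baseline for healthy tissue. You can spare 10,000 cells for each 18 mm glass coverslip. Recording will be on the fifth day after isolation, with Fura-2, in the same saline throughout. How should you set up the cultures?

The minutes of measurement are specified here, but the preceding days are left open. Cells adjust to their surroundings over those days, and a standard saline cannot be trusted to reset them. For killer cells the influential choice is cytokine supply. For heart fibroblasts, the mouse points to spacing.

Adult mouse cardiac fibroblasts grown sparsely on glass come to resemble myofibroblasts, the cells of scars, within about five days. They release less calcium and can lose measurable entry, for unknown reasons. Spread evenly, your cells would number about 40 per mm². If rat cells behave similarly, your healthy baseline would be too low.

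No restorative rest is established for fibroblasts, so start them dense. After a day's pre-plating in a flask, put the 10,000 cells on dry glass in a 10 µL drop, at most 6 mm wide. Keep it humid for one to two hours, then add medium. The mouse target of over 300 cells per mm² needs verifying in rats, so first compare spotted and spread cells from one heart. If spreading weakens the responses, keep the drop and record from its interior.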